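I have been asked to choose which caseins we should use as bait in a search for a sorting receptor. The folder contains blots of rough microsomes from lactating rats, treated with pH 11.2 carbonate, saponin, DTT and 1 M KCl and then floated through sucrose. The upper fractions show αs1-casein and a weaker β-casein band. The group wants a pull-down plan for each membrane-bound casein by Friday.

My bait list depends on whether those bands represent binding. Carbonate leaves a little luminal protein in casein-filled organelles despite all those additives, and some of it floats. I could spend months seeking a receptor for leftover β-casein. For now, I will record both bands as possibly reflecting incomplete extraction.

I need fresh aliquots opened under conditions that take micelles apart. I will give them 30 minutes at 4°C, with protease inhibitors, in 25 mM HEPES-KOH pH 7.4 containing 20 mM EDTA, 5 mM DTT, 150 mM NaCl, 0.3% Tween 20 and 0.1% saponin. After an hour at 110,000 g, I will wash the pellet and float it from 60% sucrose under 40% and 10% layers.

Since the buffer's advantage rests on qualitative blots, I want my own controls, including an unpermeabilised sample. Calnexin must float, and extraction must release essentially all the soluble protein disulfide isomerase.

If β-casein then disappears and αs1-casein persists, as I expect, αs1-casein becomes our first bait. It might still bind lipid directly, so I cannot promise that a receptor exists.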